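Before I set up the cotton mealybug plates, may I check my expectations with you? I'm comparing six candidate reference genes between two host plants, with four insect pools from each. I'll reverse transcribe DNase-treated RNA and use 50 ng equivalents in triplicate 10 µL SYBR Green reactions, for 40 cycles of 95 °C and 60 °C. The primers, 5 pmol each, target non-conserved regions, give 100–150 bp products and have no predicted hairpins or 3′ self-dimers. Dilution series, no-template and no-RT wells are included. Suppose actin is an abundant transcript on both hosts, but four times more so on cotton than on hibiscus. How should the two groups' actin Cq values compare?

I start from the doubling: four times more template needs two fewer cycles to reach threshold, provided nothing limits the reaction before then.

Could an abundant target exhaust the primers? Roughly, 50 ng of total RNA holds a billion mRNA molecules, so actin at 0.1 to 1% gives one to ten million templates at most. Each primer, at 5 pmol, supplies about three trillion molecules, while threshold needs something like ten to a hundred billion products. Only a few percent of the primer is gone by then, so depletion affects the plateau and leaves Cq alone.

I also wonder whether the signal will rise too early. Those amounts suggest a Cq somewhere in the teens, which is measurable as long as the baseline window ends before the curves lift. The dilution series will reveal any compression or inhibition at 50 ng, and the no-RT wells cover genomic DNA, which is unlikely to rival so abundant a transcript.

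So I expect cotton's actin Cq to be about two cycles lower than hibiscus's, for example 15 against 17, given equal RNA input and similar reverse transcription yields. At 90% efficiency, the gap would be about 2.2 cycles. That host dependence would make actin a poor reference for this comparison.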